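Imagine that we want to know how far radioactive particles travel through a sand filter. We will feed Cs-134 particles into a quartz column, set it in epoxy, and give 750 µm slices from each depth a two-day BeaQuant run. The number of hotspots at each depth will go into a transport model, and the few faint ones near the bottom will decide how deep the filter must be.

On average, long-lived particles count steadily, dust signals fade, and air pockets in thick epoxy give weak hotspots that strengthen for hours before leveling off. Count those pockets and you could invent deep penetration. So first polish your slices to under about 100 µm. Then split each run into 25 equal intervals and plot the fraction of each spot's counts in each. Compare the deep spots, as a group, with confirmed bright and faint particles, remote pockets and intact blank resin measured alongside them. Withhold rising spots from the model only when the pockets rise and the particles and blank stay level.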